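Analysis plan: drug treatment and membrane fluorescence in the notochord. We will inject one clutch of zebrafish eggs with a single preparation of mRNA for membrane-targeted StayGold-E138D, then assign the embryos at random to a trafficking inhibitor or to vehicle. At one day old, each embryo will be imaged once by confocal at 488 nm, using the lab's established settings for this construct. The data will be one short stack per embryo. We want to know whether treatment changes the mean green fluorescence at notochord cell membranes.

A hasty report could mistake variation between injections for a drug effect by treating many cells from one bright embryo as independent observations. The embryo will therefore be the unit of analysis, and we will compare the groups in the ordinary way, at identical settings.

The choice of fluorescent protein would need attention if we were replacing one with another. As a membrane label expressed from codon-optimised mRNA in day-old embryos, E138D gives about half the signal of mNeonGreen, whereas mStayGold roughly matches it. Carrying mNeonGreen settings over to E138D therefore costs signal, and power has to be set from brightness measured in embryos. Here, both groups carry the same construct, and the settings were established for it. Whatever makes E138D dimmer than other proteins, that difference never enters our comparison.

The steps will be as follows.

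1. Mount all embryos in the same orientation, match their stages, and alternate between treated and vehicle embryos during the session.
2. Hold laser power, detector gain, pinhole, zoom and scan speed constant. Confirm that the membranes are above background and not saturated.
3. Take each stack at the same position along the body and at a comparable depth, keeping the light exposure during focusing brief and similar.
4. Record a laser-off image and subtract its mean from the measurements.
5. With treatment labels hidden, outline the membranes by the same rule in every stack and measure their mean intensity.
6. Average the measurements within each embryo.
7. Report the difference between group means with its confidence interval, and plot every embryo. Random assignment after injection means that variation in injected volume adds scatter without systematically favouring either group.

We will not rank variants or adjust the power separately for either group, since separate adjustment would distort the difference we want to measure. Both groups will be imaged at the established settings.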